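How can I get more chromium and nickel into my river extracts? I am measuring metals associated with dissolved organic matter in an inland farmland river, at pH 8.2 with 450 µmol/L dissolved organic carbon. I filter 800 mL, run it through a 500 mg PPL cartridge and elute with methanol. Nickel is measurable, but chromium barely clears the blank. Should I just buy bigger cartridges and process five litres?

Change the loading pH before scaling up. Your 0.36 mmol of carbon already fits the cartridge, which takes about 0.5 mmol. The trouble is that organic ligands are mostly anions at pH 8.2, so they and their metals barely stick.

Titrate the filtered water to pH 2 with trace-metal-grade HCl. Wet the sorbent with methanol, follow with 0.01 M HCl, and apply your 800 mL slowly. Wash with two cartridge volumes of the dilute acid, blow dry with nitrogen, and elute with at least 2.5 mL methanol.

Some complexes will come apart, but catching around four times as much organic matter more than repays that loss. Nickel should roughly double, and chromium may rise by tens of times. The nickel benefit would disappear by mid-estuarine salinity.

These are only guides for an untested river, so run replicates and blanks both ways. Acid can also encourage chromium(VI) reduction, so try an inorganic spike before claiming that the extra chromium was originally bound. Call your result metal extractable by PPL at pH 2.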